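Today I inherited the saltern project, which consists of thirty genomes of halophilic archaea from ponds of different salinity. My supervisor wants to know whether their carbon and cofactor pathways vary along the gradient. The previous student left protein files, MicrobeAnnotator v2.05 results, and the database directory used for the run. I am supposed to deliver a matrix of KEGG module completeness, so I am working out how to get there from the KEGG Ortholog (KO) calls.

I could total up the existing calls, but this version accepts any hit to a KOfam profile that has no bit score threshold. Meaningless matches would count as pathway steps. Selecting only KOfam calls would not help, since the bad ones carry that label too.

First, I will read the profile metadata in the saved database directory and list all KOs with no numeric threshold.

Second, I will take those KOs out of every genome. This is the essential correction, because a single false call can make a tiny module look complete.

Third, wherever I need one of them, I will run its profile against the sequences it was built from. The lowest score becomes my bar for readmitting hits. Anvi'o offers this through its stray-KO option, and I expect very few calls to return. If rescoring proves impossible, I will enter the dependent modules as unassessed.

Fourth, I will keep hits to the other profiles when they meet their thresholds.

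Fifth, I need to look for divergent homologs, since strict cutoffs shortchange poorly studied lineages. That requires unfiltered results, so I may have to repeat the search. For each protein still unannotated, I will collect hits with an e-value no higher than 1e-5 and a bit score of at least 0.5 times the threshold. If they all name one KO, I will assign it. Otherwise, the protein stays blank. In anvi'o, I must set that fraction explicitly.

Sixth, I will build the matrix from each protein's accepted hit with the lowest e-value.

Afterward, I will compare the original, stripped, and rescued matrices and trace any short module that is surprisingly complete in unrelated families. This procedure has only computational support in bacteria, and its cutoffs may not be optimal. For my archaea, any call behind a salinity claim needs a look at reference alignments, conserved domains, and neighboring genes.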